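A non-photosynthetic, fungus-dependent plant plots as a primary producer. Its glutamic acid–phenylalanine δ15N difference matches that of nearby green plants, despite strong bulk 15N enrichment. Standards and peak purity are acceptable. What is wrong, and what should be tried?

Probably nothing is wrong with the measurement. The trophic position equation assumes that Phe keeps the δ15N of the food source, but in fungus-dependent plants it can lie far above that of the fungus, while Glu changes much less. Since the fungus has already raised Glu, both end up high, giving high bulk δ15N with a producer's Glu–Phe difference.

Three explanations are worth considering, and they can overlap:

1. Phe enrichment in the plant hides the fungal signal. This is the likeliest, though the mechanism is unproven. Using Phe for lignin and other phenolics probably enriches what remains, while nitrogen recycling limits the change in Glu. The amounts vary among species and tissues, so compare stems with stems.
2. The plant makes its own amino acids from fungal nitrogen. If that arrives mainly as ammonium or a few compounds such as glutamine, ordinary plant biosynthesis could recreate a producer pattern on a higher baseline.
3. The plant takes up amino acids largely unchanged from a fungus that already has a similar difference. This is unlikely, since fungi generally have higher Glu relative to Phe than vascular plants do.

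The quickest check uses the existing data. Subtract the local green plant mean from each amino acid value. Enrichment of both Glu and Phe well beyond the spread among the greens supports uptake of fungal organic nitrogen, even if they rise equally, though proof needs a tracer. An ordination of all well-measured amino acids, centred on each sample's mean, may reveal differences that the pair misses.

Next, sample about five individuals at one stage, preferably young, separating fungus-free stems from underground organs, with matched green references and the fungal partner. Fruit bodies identified as that partner, or pelotons isolated from an orchid's roots, will serve, and heavily colonised roots are a rough proxy. Calculate plant minus fungus for each amino acid. A much larger rise in Phe than in Glu or lysine fits the first explanation without excluding the second, whereas matching profiles favour the third. A mismatch in Phe is no evidence against fungal feeding.

If the fungus is unobtainable, use the separate Glu and Phe enrichments, with bulk δ13C, δ15N and %N against the green plants, as evidence of fungal nutrition. Either way, report the Glu–Phe difference without converting it to a trophic position.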